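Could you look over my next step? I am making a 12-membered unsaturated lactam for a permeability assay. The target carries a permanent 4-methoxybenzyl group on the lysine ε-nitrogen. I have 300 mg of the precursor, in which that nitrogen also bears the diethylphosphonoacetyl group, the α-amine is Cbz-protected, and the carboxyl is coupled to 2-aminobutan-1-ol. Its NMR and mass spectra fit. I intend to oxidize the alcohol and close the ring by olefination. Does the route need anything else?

Go ahead as planned. These closures tend to struggle when both chain amides are secondary, and they can fail when the amide nitrogen beside the aldehyde carries a bulky group. A temporary 2,4-dimethoxybenzyl group on the ε-nitrogen is the usual remedy. Your ε-nitrogen already has a similar substituent, and your central amide is an uncrowded NH, so there is nothing to add or move.

Oxidize with 1.2 equivalents of Dess–Martin periodinane in dichloromethane for 90 minutes, then wash with thiosulfate and bicarbonate. Add the crude aldehyde over two hours to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, finishing near 5 mM. Stir overnight at room temperature. Slow addition and dilution help each chain find its own end before it meets another molecule.

Take a small portion through first, as you would with any new substrate. Look for a vinyl coupling near 15 Hz to confirm the E-alkene, and use the mass spectrum to establish that you have the monomer. Then commit the rest.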